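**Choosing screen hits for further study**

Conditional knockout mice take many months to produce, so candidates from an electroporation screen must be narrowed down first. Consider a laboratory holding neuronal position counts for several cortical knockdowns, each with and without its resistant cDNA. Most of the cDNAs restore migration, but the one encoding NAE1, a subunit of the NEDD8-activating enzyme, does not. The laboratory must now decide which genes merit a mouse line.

The usual first move is to drop Nae1 as off-target. Yet NAE1 functions with UBA3, and even an untargeted partner may be too scarce to support an added subunit. Before ranking the genes, repeat the knockdown with empty vector, resistant NAE1, UBA3, and both together, expressed in the same cells. Compare each rescue with the knockdown and a non-targeting control. If only the pair restores migration, keep Nae1 on the shortlist. Such dependence has little direct evidence across complexes, so test it for each candidate that has an obligate partner.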